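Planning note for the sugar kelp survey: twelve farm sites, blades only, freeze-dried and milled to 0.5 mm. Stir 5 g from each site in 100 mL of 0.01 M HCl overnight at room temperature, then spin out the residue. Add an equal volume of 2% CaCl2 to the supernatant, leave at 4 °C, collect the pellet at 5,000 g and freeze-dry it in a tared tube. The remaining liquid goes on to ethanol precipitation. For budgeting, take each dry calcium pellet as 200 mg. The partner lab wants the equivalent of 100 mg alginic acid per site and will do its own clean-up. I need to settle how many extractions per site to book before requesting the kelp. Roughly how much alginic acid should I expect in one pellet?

It is tempting to treat the 200 mg as calcium alginate, take off a little for calcium and water, and conclude that one extraction is enough. Those corrections are modest, but they only apply if the pellet is alginate, so let's follow the polymer through the procedure.

Is there enough in the kelp? At a typical 15 to 30% of dry weight, 5 g holds 750 to 1,500 mg, so site variation isn't the obstacle. Milling to 0.5 mm and stirring overnight should give adequate contact, and the calcium is ample to precipitate whatever dissolves.

The difficulty is getting it to dissolve. Alginate sits in the wall largely crosslinked by divalent cations, and dilute acid converts it towards alginic acid, which is also insoluble. This treatment mainly releases laminarin, fucoidan, mannitol and salts. The kelp may neutralise much of our weak acid and let some alginate leach out, but we have no carbonate or chelator to free the bulk of it. We should therefore expect most of it in the residue we spin out. The calcium step in a scheme like this removes stray alginate before the ethanol precipitation.

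Does a 200 mg pellet argue otherwise? That is a budgeting figure, and even a measured mass wouldn't identify the material. An unwashed pellet could contain calcium salts, protein, other polysaccharides, fine particles and solutes dried down from trapped liquid. The partner's clean-up can remove those, but it can't add alginate, and repeating the extraction would just multiply a poor and unknown yield.

We should expect little alginic acid, plausibly from a trace to a few tens of milligrams, and budget on none from this pellet. I'm confident that most stays in the residue, and much less sure of the amount that leaks out. Let's book one extraction per site, adding a sodium carbonate extraction of the acid-washed residue, which should yield several hundred milligrams. Before ordering for all twelve sites, we should run one sample through and have the partner confirm its alginic acid content.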